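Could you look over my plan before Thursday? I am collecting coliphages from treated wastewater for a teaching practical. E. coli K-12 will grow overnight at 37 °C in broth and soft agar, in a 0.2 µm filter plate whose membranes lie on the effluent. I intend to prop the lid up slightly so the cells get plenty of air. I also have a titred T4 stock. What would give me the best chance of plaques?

The main change is to replace the propped lid with adhesive PCR film, rubbed down around every well. Contact with effluent will not keep open wells full. Expect weaker broth titres and possibly nothing from agar if you ventilate. Your cells can amplify phages with restricted air, and phages cross the membrane without an evaporative draw.

Rehearse with T4 at 10^6 PFU/mL in the reservoir. Detach the underdrain and load about 10^5 CFU/mL in broth and 0.5% agar, both containing 1 mM CaCl2. Leave some wells uninoculated. Apply the film without stressing the membranes, and put everything in a covered tray closed with Parafilm. Shake gently for an hour, then leave overnight at 37 °C.

Next morning, look at the volumes first. Any drop means the seal needs attention. Stir 100 µL of phage buffer into each agar well, spin the enrichments through a new filter plate at 2,000 × g for 10 minutes, and titre them.

Uninoculated wells should roughly match the reservoir, and inoculated wells should greatly exceed it. Then run the effluent with clean equipment. Whether film stops evaporation, drainage or both is unsettled, so avoid breathable versions unless they pass this rehearsal.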